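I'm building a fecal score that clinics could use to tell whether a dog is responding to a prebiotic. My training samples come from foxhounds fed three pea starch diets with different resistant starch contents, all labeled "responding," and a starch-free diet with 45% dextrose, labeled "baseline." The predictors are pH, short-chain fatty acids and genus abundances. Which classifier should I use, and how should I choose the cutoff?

Your entire baseline class ate 45% dextrose. That load can give dogs diarrhea, probably osmotic, with raised fecal pH, depleted fatty acids and a changed bacterial community. Those are your predictors, so any classifier could validate beautifully while merely detecting diarrhea. In clinics, it might call every dog with formed stools a responder.

Results differ among laboratories, so check your own animals before training. Tabulate stool scores, fecal dry matter, intake and weight change by diet. Do not rely on collected fecal mass, because liquid stool gets lost. Then examine every pair of diets. Three similar pea diets, all equally far from baseline, point toward the control.

If baseline stools were diarrheic, remove those samples from training. Dividing fatty acids by the dry matter fraction corrects dilution but leaves the other effects of illness. Test whether your predictors track measured resistant starch among tolerated diets, holding out whole dogs for validation. If they do not, or stool records are missing, postpone the cutoff and collect a new baseline on a digestible starch diet piloted for tolerance.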